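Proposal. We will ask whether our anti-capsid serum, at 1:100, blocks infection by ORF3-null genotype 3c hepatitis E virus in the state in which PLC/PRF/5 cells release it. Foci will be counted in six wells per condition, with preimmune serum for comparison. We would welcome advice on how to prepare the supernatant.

Review. A reagent that cannot get at its target will seem weak, and that may well happen here. These cells release the mutant inside a membrane despite the loss of ORF3. Anyone measuring a serum's anti-capsid activity would be misled unless they first stripped the stock with 1% deoxycholate for 2 hours at 37°C and ultrafiltered it.

However, shielding only misleads when the question concerns what lies beneath. You ask about particles as released. If their membrane defeats the serum, then "it does not block them" is the correct answer, and stripping would substitute a different particle. Simply clarify the supernatant, titrate it, and use about 100 focus-forming units per well with each serum.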